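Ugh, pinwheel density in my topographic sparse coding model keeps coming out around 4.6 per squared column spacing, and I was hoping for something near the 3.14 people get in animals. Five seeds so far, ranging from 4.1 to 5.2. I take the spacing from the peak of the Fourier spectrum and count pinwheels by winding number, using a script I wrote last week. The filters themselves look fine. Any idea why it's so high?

My first suspect is the new script, either counting spurious pinwheels or overestimating the spacing. Test it on synthetic maps before retraining. Sum a few hundred complex plane waves with one wavelength and random directions and phases, and take half the argument as orientation. The expected density is π. Match your sheet size and spacing, average over 50 maps, and calculate density with both the true and estimated wavelength. If only the estimated version is wrong, it's the spacing, and if both are, start with the counting.

Spacing enters squared, so a 21% overestimate would explain your whole excess. That can be a single Fourier bin on a sheet only five or six periods wide. Take the spectrum of exp(2iθ) with its mean subtracted, average radially, and fit the peak instead of picking the tallest bin. Check your real spectra too, because with a broad ring, the shorter wavelengths add pinwheels that the peak spacing doesn't account for.

For the count, overlay the detections on a map. Clusters of the same sign suggest overlapping loops are counting one pinwheel repeatedly. Sum wrapped differences of 2θ around each 2×2 block, and divide by only the area you searched. Opposite signs a pixel or two apart suggest noise, which clean synthetic maps won't reveal. Smooth the complex field, weighted by selectivity, with Gaussian widths from about 0.05 to 0.2 column spacings and look for a plateau in density. Don't choose the width that gives 3.14, since enough smoothing removes real pinwheels too.

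If the script passes and there's no plateau near π, the excess probably belongs to the model. Good filters don't guarantee a realistic layout, and nothing in topographic sparse coding forces that density. Try a wider pooling neighborhood on a larger sheet, aiming for at least ten units per spacing. The animal values come from filtered maps, so apply comparable filtering and report the density alongside the spectral width.

Before spending time on retraining, plot each unit at its fitted receptive field center, colored by orientation and unsmoothed. The sheet only stands in for cortex if it's smoothly retinotopic, and yours, like topographic ICA, may be so only locally. If the domains vanish in visual space, even 3.14 on the sheet wouldn't make the map primate-like.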